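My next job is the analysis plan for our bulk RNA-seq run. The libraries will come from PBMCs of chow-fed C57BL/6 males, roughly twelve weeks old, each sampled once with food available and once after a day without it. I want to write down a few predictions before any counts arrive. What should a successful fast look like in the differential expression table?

I should look for Srebf1, Insig1 and Scd1 to fall across the group. Sequencing reads the same mRNA as qPCR, so the human PPARα markers could mislead me here too. I expect Plin2 to be down, with no convincing increase in Cpt1a or Slc25a20.

Not every lab sees this, so I'll inspect both sets in a paired analysis, with collection times matched, normalization checked and fasting verified by weight loss and ketones. If the PPARα targets climb, I can use them. If only the SREBP-1 set shows its fasting pattern, I'll keep the libraries and carry on.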